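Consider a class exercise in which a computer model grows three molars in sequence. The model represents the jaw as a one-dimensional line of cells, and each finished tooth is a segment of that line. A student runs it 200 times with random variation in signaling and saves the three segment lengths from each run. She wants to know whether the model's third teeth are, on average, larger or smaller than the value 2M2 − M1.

With real crowns, this question calls for analyzing both length and area, since widths that vary from tooth to tooth can reverse the answer. These simulated teeth lie on a line and have no width, so length describes their size completely and the ordinary single analysis is correct. Compute D = (M3 − 2M2 + M1)/M1 for every run, then bootstrap a 95% interval for the mean. A wholly positive interval shows that the model's third teeth exceed the prediction, a wholly negative one shows that they fall short, and one spanning zero leaves the direction unresolved.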